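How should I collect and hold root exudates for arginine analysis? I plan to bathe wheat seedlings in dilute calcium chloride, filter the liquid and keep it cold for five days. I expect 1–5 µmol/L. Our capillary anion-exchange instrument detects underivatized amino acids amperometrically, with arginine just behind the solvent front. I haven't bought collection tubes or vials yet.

Best answer: Choose them with that solvent front in mind. A peak there has undergone almost no separation, and when several things emerge at once, the software assigns their total to the name you typed in. Brain researchers meet this on blots, where full-length amyloid precursor protein runs so near its secreted form that it gets counted as secreted.

Your uninvited contributor could be anything the liquid touches. At such low concentrations, you could end up reporting exudation that never occurred.

The particular thing to know is that, in conventional HPAEC-IPAD, unwashed glass vials give pure water a peak at arginine's position. It grows to something like 2.5 µmol/L over a refrigerated week, although most people would expect glass to lower the reading by adsorption. Whether your tubes and capillary column behave that way needs checking.

Start with polypropylene for collection, storage and standards. Put pure water in every candidate container, including any glass you might use, and inject it immediately and after five cold days. A suitable container should show no growing peak. To measure 1 µmol/L with under 5% bias, you need a stored blank below 0.05 µmol/L, so if you can't verify that, report your lowest values as uncertain.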